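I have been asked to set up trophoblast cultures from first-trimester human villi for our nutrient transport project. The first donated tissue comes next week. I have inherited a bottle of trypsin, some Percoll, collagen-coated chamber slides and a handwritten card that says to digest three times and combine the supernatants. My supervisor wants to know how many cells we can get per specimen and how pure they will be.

Successive digests release different mixtures of cells, and the first need not be the best. In early rhesus villi under mild trypsin, most of the useful trophoblasts can emerge after round three, with little stroma left after purification. Following the card could therefore mean throwing away my best material. That knowledge comes from one laboratory and another species, so I need a pilot.

I will mince and wash the villi and digest them at 37 °C. The first two rounds get 10 minutes each without agitation, in 0.1% and then 0.2% trypsin. Six more follow, each for 30 minutes in 0.2% with agitation. What matters most is that I carry on through all eight and keep them in separate tubes.

After each round I will let the fragments settle, draw off the liquid and bring it to 10% serum. Each harvest gets pelleted, resuspended, filtered through gauze and nylon mesh, and spun for 20 minutes on a 30%/65% Percoll step gradient. I will wash and count the interface cells, plate some on collagen, and freeze some in 10% DMSO for a test thaw.

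At 24 hours I will stain cytokeratin 7 (CK7), vimentin and nuclei together and score 100–200 cells per field. My purity figure is 100 × (CK7-positive cells − double-positive cells) / total nuclei, and I want at least 90%. CK7 alone could flatter the early rounds, because it also counts the unidentified cells that carry vimentin.

Then I can choose which rounds to combine by purity, yield, attachment and recovery from freezing. The routine will end where yield drops or vimentin-only cells begin to climb. I will record cumulative minutes too, since the rhesus window of about 50–200 minutes may move in human tissue. Only then can I give my supervisor a figure.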